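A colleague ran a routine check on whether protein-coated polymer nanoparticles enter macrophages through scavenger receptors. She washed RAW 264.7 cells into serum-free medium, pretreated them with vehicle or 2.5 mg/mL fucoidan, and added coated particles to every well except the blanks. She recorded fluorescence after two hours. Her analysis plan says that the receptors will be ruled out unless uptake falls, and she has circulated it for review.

Every particle on this plate carries protein, so nothing reveals fucoidan's effect on the particle itself. In these cells, that dose raises bare polymersome uptake. If her polymer responds similarly, which needs checking, real blockade could leave fluorescence unchanged.

She should repeat the experiment with uncoated particles alongside, under both pretreatments. For each particle type and replicate, she should divide the blank-corrected fucoidan median by the blank-corrected vehicle median, then test the coating-by-treatment interaction on log fluorescence. Steady coated uptake beside increased uncoated uptake would call for a knockdown before she dismisses the receptors.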